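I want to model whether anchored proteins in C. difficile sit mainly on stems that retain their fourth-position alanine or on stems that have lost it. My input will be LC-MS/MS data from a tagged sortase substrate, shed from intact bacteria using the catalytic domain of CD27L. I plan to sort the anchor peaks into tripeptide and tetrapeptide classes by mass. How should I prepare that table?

Establish residue order before sorting, or your strongest signal could enter the wrong class and reverse the conclusion. With this release method, stems lack L-Ala and start at D-Glu, although the enzyme is presumed to be an amidase. The main addition, 372.164 Da, matches an untrimmed tripeptide exactly, but its alanine is C-terminal. That is the very fourth-position residue you want to count.

Search monomers and dimers with and without L-Ala on the peptide ending at the sorting-motif threonine. Include the alanine-free (+301.127 Da), glycine-ending (+358.149 Da) and one-alanine dimer (+673.292 Da) forms as separate rows. Because trimming is established for only one overexpressed, tagged protein in one strain, verify your main peak using concordant fragments that the protein's residues cannot explain.

Count it as a trimmed tetrapeptide if it loses Glu (129.043 Da), keeps Ala on y ions at +243.122 Da and also loses 89.05 Da. Count it as an untrimmed tripeptide only if the predicted 71.037 or 200.080 Da losses appear instead. Otherwise, enter its composition and leave it unclassified.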